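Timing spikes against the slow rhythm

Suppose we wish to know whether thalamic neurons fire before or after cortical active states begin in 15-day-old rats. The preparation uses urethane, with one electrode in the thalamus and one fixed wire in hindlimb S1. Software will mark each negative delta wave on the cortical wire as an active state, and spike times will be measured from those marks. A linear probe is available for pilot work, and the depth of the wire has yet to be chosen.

Aim the wire at layer VI, roughly 1,500–1,600 µm below the pia. The timing analysis depends on this choice, because the detector needs a site where active states are reliably negative.

In adults, delta reverses near 400 µm and is most negative in layer V. At days 14–16 it reverses gradually at about 750–900 µm, in layers IV–V. The layers already have nearly adult thickness, but middle-layer synaptic sinks are immature, so a layer VI generator dominates and its return currents make the upper layers positive. A wire at 1,000 µm may be almost flat. One scaled down to 600 µm will probably be positive, causing the detector to mark the wrong phase.

The layer VI target is an anatomical estimate, and the evidence comes from few animals, so confirm it as follows.

1. Record several pups of the same age with the probe spanning the cortex. Use a neck reference, since a nearby one distorts the profile.
2. Align depths to the pia and calculate mean squared voltage at 0.5–3 Hz for every contact.
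3. Find the trough and verify opposite signs on either side during the same wave. Note the median depth and spread across pups.
4. Identify layers from marked tracks. Divide histological depths by √(section area after processing/area before).
5. For unclear profiles, calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where V is voltage, z is depth and h is contact spacing. Expect mainly deep sinks.

Then fix the wire in layer VI, well below the range of reversals, and set the detection threshold from the pups' own signals, which are much weaker than those of adults. The minimum will be broad, some pups will barely reverse, and deep power at this age may have no clear peak. Repeat the mapping if the age, area or anaesthetic changes.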